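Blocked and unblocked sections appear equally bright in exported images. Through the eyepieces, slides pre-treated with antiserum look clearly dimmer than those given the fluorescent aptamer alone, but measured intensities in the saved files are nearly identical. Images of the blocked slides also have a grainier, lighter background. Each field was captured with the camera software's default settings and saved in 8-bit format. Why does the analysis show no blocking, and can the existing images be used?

The likeliest cause is automatic exposure or gain, which brightened the dim, blocked slides to match the others and amplified their background and noise. Automatic contrast scaling during 8-bit export would do the same. The blocking seen through the eyepieces is probably real.

The exports can show where staining is, but cannot measure blocking as they stand. Check the metadata. If exposure or gain differs, acquisition was automatic. If both match, suspect export scaling, and measure any surviving raw files. Where only exposure varied and the images are linear, unscaled and unsaturated, subtracting background and dividing by exposure time gives a rough estimate.

Reimaging is the better route:

1. Turn off automatic exposure, gain and contrast, and set gamma to 1.
2. Set exposure on the brightest unblocked slide so that peaks reach about 75% of the camera's range.
3. Capture every slide, including a no-aptamer control, in one session with identical settings and illumination, choosing fresh fields to avoid bleached areas.
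4. Save in the native format or as unscaled 16-bit TIFF.
5. Subtract background and compare equivalent regions.

Slides kept cold and dark may well still be usable. If they have faded, restain blocked and unblocked sections together, adding a normal serum control to show that the dimming is specific to the antiserum.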